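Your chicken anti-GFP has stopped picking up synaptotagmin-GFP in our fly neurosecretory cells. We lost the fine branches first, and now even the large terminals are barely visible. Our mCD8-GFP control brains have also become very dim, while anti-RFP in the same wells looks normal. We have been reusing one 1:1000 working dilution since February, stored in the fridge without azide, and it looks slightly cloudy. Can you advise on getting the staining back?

The reused working dilution has most likely gone off, so please discard it and make a fresh one. Cloudiness suggests microbial growth, and each reuse also removes antibody. That fits both GFP samples fading while anti-RFP stays normal. Filtering or adding azide now won't restore it.

- Briefly spin the original stock and dilute it 1:1000 in fresh blocking buffer, such as PBS with 0.3% Triton X-100 and 5% normal serum.
- Test it on mCD8-GFP brains for two nights at 4°C before using valuable samples.
- If those remain dim, try a new aliquot or lot of anti-chicken secondary, since your RFP staining doesn't test that reagent. Running this in a parallel well will save you a round.
- If both wells are dim, check the imaging channel with a previously bright slide. If that looks normal, suspect the primary stock, and send us the lot number, storage history and control images.

In future, add 0.02% sodium azide to any dilution you keep, date it, and limit it to two or three uses within a few weeks. Use a fresh dilution for fine branches, which are the first to disappear as activity drops.

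Your dim brains may be recoverable too. If they are unmounted or in a glycerol-based medium, wash them well and restain with fresh primary and secondary.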